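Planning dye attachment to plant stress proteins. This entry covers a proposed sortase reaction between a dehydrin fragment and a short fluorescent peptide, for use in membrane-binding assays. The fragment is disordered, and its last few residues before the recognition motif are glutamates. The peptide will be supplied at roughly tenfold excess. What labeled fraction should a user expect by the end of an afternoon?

Do not budget for complete labeling until you have measured it. A motif placed directly after the acidic end of the villin 4 disordered region ligates slowly, which makes slow labeling a risk for this fragment too.

1. Run a pilot with the actual dye peptide at its planned concentration, because results with a 200-fold excess of triglycine need not transfer.
2. Record intact masses at 30 minutes and four hours. Product signal divided by product plus substrate signal estimates conversion, and the two readings show whether it is still climbing.
3. If conversion is inadequate, try inserting a spacer before the motif first, since that remedies the villin junction. A single glycine best preserves the native protein. A doubled unit of four glycines and a serine is the choice for speed.
4. React the old and new constructs in parallel, so that a gain can be assigned to the junction. If even the longer insert does nothing, investigate the sortase, peptide and conditions.
5. Proceed with the least altered construct that meets the assay's needs, including the original if it yields enough and unlabeled protein can be removed.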